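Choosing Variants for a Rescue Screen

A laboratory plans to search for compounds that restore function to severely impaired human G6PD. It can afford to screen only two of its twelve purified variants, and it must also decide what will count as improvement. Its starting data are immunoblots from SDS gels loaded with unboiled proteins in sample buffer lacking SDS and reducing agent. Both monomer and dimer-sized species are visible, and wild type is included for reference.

Both decisions depend on recognizing that persistent dimer can signal damage. In this technique, called partially native PAGE, functional G6PD runs as approximately 70% monomer. Severe variants with defective structural NADP+ binding remain in a slower dimer that has little or no activity. Choosing the variants with least dimer may therefore miss the intended targets, and rewarding dimer gain may favor compounds that reinforce the defect.

Selection proceeds as follows.

1. Equalize conditions, since ligands and buffer influence oligomerization. A suitable treatment is 30 minutes at 23 °C with 850 nM protein in 50 mM Tris (pH 7.4), 150 mM NaCl. Run wild type and, preferably, the defective acetylation mimic K403Q alongside.
2. Separate the species near 116 kDa, and measure the upper, middle and lower dimer bands individually, together with the monomer. Pooling the dimers conceals the informative band.
3. Correct the four intensities for background, and divide each by their total within the lane.
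4. Collect three or more independent runs, and apply one-way ANOVA with Dunnett's comparisons to wild type for each fraction.
5. Shortlist variants in which upper dimer rises while monomer falls. A larger excess suggests a worse defect, although such grading is only weakly supported.
6. Treat normal-looking variants as unresolved, and distinguish them by specific activity and thermal stability.

Agreement among laboratories is incomplete, so the investigator should validate the pattern locally before committing to a screen. Complete denaturation should abolish the mobility difference, and shortlisted proteins should show poor activity and loss of tetramer by size-exclusion chromatography. The gel alone establishes neither a distorted structure nor the proportions present in solution.

Rescue should be defined by recovered catalytic activity. A band shift after compound treatment needs separate validation, because stabilizing normal oligomers can be beneficial even though an excess of the slow species is unfavorable.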